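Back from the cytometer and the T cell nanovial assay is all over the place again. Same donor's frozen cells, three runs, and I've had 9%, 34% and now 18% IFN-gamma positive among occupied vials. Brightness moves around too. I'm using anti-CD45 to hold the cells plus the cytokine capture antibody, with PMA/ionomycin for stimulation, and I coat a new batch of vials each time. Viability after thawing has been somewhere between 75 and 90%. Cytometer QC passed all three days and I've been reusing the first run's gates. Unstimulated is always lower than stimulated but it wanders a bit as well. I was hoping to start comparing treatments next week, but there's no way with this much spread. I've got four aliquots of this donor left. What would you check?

I'd suspect cell recovery after thawing first, then coating variation. Reanalyze your files first, gating live, single-cell vials against each day's unstimulated control. Then use one aliquot to check the following:

- Rest the cells overnight, recount, and fix the loading density and stimulation time. Use single-use PMA/ionomycin aliquots, typically at 10 to 50 ng/mL and 500 ng/mL.
- Split those cells across two independently coated batches, in duplicate. Test cell-free vials with recombinant IFN-gamma too. Differences implicate coating, so make one large batch with premixed antibodies.
- Run intracellular IFN-gamma staining alongside, with brefeldin A in that tube only. If both assays move together between thaws, blame the cells.

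Confirm with a second aliquot, leaving two. Compare treatments within one thaw, each against that day's control.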